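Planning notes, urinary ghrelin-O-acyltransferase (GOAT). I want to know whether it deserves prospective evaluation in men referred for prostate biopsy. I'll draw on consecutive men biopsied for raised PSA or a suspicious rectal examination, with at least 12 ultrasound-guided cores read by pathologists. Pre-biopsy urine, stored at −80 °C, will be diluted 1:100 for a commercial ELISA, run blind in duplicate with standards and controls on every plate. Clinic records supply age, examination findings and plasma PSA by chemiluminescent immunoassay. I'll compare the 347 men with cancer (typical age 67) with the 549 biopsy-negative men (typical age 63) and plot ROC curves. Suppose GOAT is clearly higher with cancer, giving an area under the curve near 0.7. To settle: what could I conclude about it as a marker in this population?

Let's follow the urine first. Freezing can trap protein in precipitates, tubes can adsorb it, and salts and urea can disturb antibody binding. The hundredfold dilution greatly weakens those last effects, provided readings stay within the standard curve. Both groups are sampled before biopsy and handled alike, so losses and variable urine concentration should mostly blur a difference. To create one, handling would have to track the diagnosis, and we have no sign of that.

Next, could GOAT merely be tracking age? If we assume a spread of roughly eight years, the four-year gap gives age alone an AUC of about 0.64. Even a perfect proxy for age would fall short of 0.7, and a realistic, loose correlation would contribute far less.

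PSA and examination findings could also overlap with GOAT. But both groups were referred on those grounds, and PSA usually discriminates only modestly in such men. GOAT would have to mirror these predictors closely to owe its whole signal to them, which is unlikely. Overlap could reduce its added value, and we have the records to measure that. Leaving consecutive patients unmatched preserves the population in which we would use the test.

So we could conclude that urinary GOAT moderately discriminates biopsy-positive from biopsy-negative men in this referral population and deserves prospective evaluation. It would not yet justify skipping biopsies. We should check what it adds to a model of age, PSA and examination findings, particularly for higher-grade cancer, and choose a threshold to test prospectively.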